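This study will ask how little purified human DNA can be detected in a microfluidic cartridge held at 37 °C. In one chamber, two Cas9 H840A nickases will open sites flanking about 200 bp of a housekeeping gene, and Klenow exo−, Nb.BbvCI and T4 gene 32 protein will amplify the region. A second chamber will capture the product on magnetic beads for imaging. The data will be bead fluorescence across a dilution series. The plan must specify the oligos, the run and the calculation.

Primer design comes first, because it determines whether there will be any sensitivity to measure. In tubes, this chemistry amplifies exponentially only when both primers have a sufficiently stable 3′ overhang reaching past the Cas9-exposed flap into the intervening duplex. The cartridge uses the same enzymes and temperature, so we will apply the same requirement. Primers chosen by flap match and overall melting temperature (Tm) could leave every chamber dark and send us looking for a fault in the device.

1. Mark where each exposed non-target flap ends and the duplex between the Cas9 sites begins.
2. Starting at that boundary, select 15 bases running inward and predict the Tm of those bases alone. Keep extending until it is above 50 °C. About 15–25 bases is a reasonable estimate, but the calculated value decides. Treat each end of the target separately.
3. Assemble each primer in the 5′ to 3′ order of nicking-site tail, flap-binding segment and overhang. A flap segment melting at about 40–56 °C can work.
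4. Prepare replicate tenfold DNA dilutions, along with controls lacking Cas9 and controls lacking template. Run the series in both cartridges and tubes.
5. Allow 15 minutes with guide-loaded Cas9, then 90 minutes of amplification. Use final concentrations of 50 nM per primer and 8 µM gene 32 protein, since the input is genomic.
6. Hybridize biotin- and Cy5-labeled peptide nucleic acid probes, about 100 nM each, to the center of the amplicon, and capture it on streptavidin beads. Short side products increase as input falls, so a general DNA stain would be misleading at the dilute end.
7. Count a reaction as positive above the no-template mean plus three standard deviations. Take the lowest input at which all replicates are positive as the working limit.

If the cartridge matches the tubes, proceed to finer dilutions around that limit. If it needs more DNA, work on reagent delivery and bead recovery while keeping the primers fixed.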